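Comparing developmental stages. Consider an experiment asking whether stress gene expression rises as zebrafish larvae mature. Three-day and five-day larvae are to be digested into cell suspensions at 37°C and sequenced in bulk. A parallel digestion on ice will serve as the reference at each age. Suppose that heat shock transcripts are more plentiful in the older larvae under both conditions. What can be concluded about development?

The customary approach treats the cold sample as undisturbed, yet larvae digested on ice still transcribe heat shock genes and a protocol-specific set, despite making less new RNA overall. Warm dissociation induces stress genes, and cold dissociation likely does so too. Equal labeling of these genes in cold-digested and intact larvae, given the same successful exposure to the new-RNA label 4-thiouridine, would overturn that judgment here.

Sequence replicate pools homogenized immediately at each age, and compare them with the suspensions. Attribute the rise to development only if the homogenates show it too.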